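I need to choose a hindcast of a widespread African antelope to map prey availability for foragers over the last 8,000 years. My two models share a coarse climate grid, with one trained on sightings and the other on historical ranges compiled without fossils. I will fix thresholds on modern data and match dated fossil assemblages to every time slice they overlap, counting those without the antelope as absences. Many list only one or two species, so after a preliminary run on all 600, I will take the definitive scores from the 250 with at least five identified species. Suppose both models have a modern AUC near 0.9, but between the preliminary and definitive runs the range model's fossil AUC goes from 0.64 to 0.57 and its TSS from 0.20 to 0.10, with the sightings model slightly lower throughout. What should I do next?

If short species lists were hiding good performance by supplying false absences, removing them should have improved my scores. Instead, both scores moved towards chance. That expectation assumed, however, that the filter removed mainly wrong absences. Could it have removed correct ones too? A list of one or two species may come from harsh country where the antelope really was missing and both models say so. If richer assemblages concentrate in predicted suitable areas, even when they lack the antelope, filtering strips out the easiest true negatives. Sensitivity might rise as missed presences also disappear, but TSS falls whenever specificity loses more. Sampling noise may contribute, yet a decline like mine needs no failure of either hindcast, and the 250 are not automatically a truer test.

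Whether my sites are distributed that way is something I must check. I will tabulate how often short and long lists fall in predicted suitable cells, keeping presences and absences apart. Then I will rescore both unchanged models at every minimum from one to five species and report the whole series, with class counts and prevalence. Since even rich lists give uncertain absences, I will favour sensitivity and the Sørensen index, using a map of presence everywhere as a baseline. I will adopt the range model if it stays ahead across cutoffs, and carry both forward if the order changes.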